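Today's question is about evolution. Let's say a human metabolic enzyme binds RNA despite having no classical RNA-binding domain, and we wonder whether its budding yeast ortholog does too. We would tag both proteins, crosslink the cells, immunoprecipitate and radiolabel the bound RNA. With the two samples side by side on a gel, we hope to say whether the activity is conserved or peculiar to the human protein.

Your eye will go to the thick yeast band, and if it has no label you'll want to say "not conserved." But a protein's main band can be empty while a faint, slower version carries the radioactivity. Fission yeast Cyp4 behaves that way. That's just one protein, on gels without numbers attached, so you have to find out whether yours does.

Here is the step that matters most. Take the very membrane you exposed and probe it for the tag. For every band the antibody finds, ask whether label sits on it or just above it, and whether that label disappears both without the tag and without UV. If the main band passes, fine, read it as usual. If the label lines up with nothing tagged, purify again under denaturing conditions, because another protein may have come along.

Now suppose a minor band passes. Was it ever in the cell? Seeing it without UV won't tell you, since you lysed those cells as well. Proteins get cut in extracts, and with Arabidopsis ECT2 the resulting fragments carry most of the label. So break some cells straight into denaturant and compare them with lysate that has stood for various times. Be especially suspicious of faster bands. One that grows is probably your own handiwork. Try protease inhibitors or switch the tag to the other end, and keep the protein as a possible binder.

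How abundant is the form? Use unirradiated input, because the pulldown can exaggerate it. If you have a mutant that increases the protein's interactome capture, see whether the form's level and label go up together. That's a correlation, mind you, as the available RNA might change too.

And don't pronounce the thick band inactive. Radioactivity depends on how well the RNA gets labeled, as well as on whether it's there.

So, if a tagged yeast form labels only after UV and is there on direct denaturing lysis, keep conservation on the table, report a candidate RNA-binding subpopulation, and go identify that form.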